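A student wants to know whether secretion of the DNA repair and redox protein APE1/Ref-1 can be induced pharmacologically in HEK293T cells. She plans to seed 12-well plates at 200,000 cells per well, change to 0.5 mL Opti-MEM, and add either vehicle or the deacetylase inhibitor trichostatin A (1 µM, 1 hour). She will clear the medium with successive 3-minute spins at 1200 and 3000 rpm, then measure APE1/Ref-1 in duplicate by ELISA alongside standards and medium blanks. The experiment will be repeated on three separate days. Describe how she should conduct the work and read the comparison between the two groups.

Because APE1/Ref-1 is abundant inside cells, a little lysis could look like secretion. Trichostatin A can kill cells, but that generally requires transcriptional changes and many hours of exposure. One hour at 1 µM is unlikely to add appreciable death, and measuring LDH in the same medium will check this cheaply.

HEK293T cells also detach easily during medium changes. That should affect both groups similarly, and her two spins will remove intact cells, so it should mainly add background.

Her plan is sound. She should let the cells attach overnight, change gently to warm Opti-MEM, and match the DMSO concentration across groups. After the hour, she should collect the medium without touching the monolayer, spin it promptly and avoid the pellets, all before any freezing. Standards should be prepared in Opti-MEM or checked against it. She should then subtract the medium blank, average the duplicates and compare treated with vehicle within each day, giving three paired results.

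A consistent rise within the standard curve, with LDH unchanged, can be read as drug-induced secretion, although it will not identify the export route. No rise would mean no detectable induction at this dose and time.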